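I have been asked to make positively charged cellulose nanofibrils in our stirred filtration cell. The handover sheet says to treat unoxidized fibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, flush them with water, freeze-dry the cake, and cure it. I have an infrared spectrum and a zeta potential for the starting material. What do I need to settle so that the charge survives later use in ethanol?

The order worries me, because I flush before I heat. At pH 4, silanols condense slowly and depend on the oven to fix them. My cell will remove loose silane just as centrifuge washing would, so I could end up curing bare cellulose.

I will change to pH 8, which probably lets the silane condense before flushing. Per gram of dry fibrils, I need 33 g of 3 wt% suspension stirred with 133 mL methanol for 30 minutes. Separately, I will stir 83 mL of 42 wt% methanolic silane in 333 mL water at pH 8 for two hours. Then I combine them, recheck the pH, and allow 24 hours of unheated stirring. Only afterward do I flush, freeze-dry, and cure, starting at 110 °C for an hour.

An ethanol-washed portion should have a positive zeta potential and alkyl bands near 2850 and 1467 cm⁻¹. That would not prove grafting, especially since my filter will also catch self-condensed silane particles. I should book the electron microscope to look for them.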